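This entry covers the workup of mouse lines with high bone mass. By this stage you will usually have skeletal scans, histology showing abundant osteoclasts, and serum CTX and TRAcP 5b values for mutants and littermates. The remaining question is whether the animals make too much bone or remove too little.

1. Assay resorption directly for every line. Nearly inactive osteoclasts can accompany more than double the normal CTX. Dividing by TRAcP 5b is unsafe because its secretion may also be impaired.
2. Harvest about six mice per genotype early, as severe mutants may die by three to four weeks. If bone fills the marrow, use spleens throughout so that sources match.
3. Plate one million splenocytes per well in mineral-coated 24-well plates. Induce osteoclasts with 25 ng/ml M-CSF and 50 ng/ml RANKL for seven days, feeding on alternate days.
4. Add longer bone-slice cultures with medium CTX, because coatings miss collagen digestion.
5. Strip with 10% bleach. Divide each mouse's resorbed area by multinucleated TRAP-positive counts from parallel wells, separating activity from number.
6. Compare the mutant/wild-type ratio's confidence interval with a margin preset from wild-type variability. Provided osteoclasts form, below means defective, spanning means more animals, and above on bone means intrinsically functional.
7. Require evidence such as calcein labeling before concluding increased formation, because cultures miss defects imposed by the body.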